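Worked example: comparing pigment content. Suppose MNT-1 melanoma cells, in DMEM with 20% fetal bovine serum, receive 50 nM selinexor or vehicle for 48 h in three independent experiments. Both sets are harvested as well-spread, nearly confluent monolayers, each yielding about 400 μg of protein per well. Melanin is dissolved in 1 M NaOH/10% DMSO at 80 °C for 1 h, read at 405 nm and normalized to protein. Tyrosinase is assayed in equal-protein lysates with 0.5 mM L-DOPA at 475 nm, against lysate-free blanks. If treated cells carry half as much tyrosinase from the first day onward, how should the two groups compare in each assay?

The L-DOPA assay follows dopachrome formation, whose initial rate at a fixed substrate concentration is proportional to the active tyrosinase present at harvest. The alkaline extract measures accumulated melanin, a stable pigment that includes whatever the cells made before treatment.

Since selinexor is an anticancer drug, we might ask whether lower readings would simply reflect sick or dying cells. Toxicity sufficient to explain them should leave sparse or rounded cells and less protein. Here both groups are well spread, nearly confluent and equal in protein yield, and both assays are normalized to protein, so that explanation can be set aside.

Treated lysates should therefore give about half the control's blank-corrected rate at 475 nm. Melanin should also be lower, but by less. As a rough illustration, if the cells double once, half the control's final pigment is old and half is new. Halving the new portion leaves 50% + 25% = 75%. Expect about 50% of control tyrosinase activity and roughly 65–85% of control melanin per microgram of protein.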